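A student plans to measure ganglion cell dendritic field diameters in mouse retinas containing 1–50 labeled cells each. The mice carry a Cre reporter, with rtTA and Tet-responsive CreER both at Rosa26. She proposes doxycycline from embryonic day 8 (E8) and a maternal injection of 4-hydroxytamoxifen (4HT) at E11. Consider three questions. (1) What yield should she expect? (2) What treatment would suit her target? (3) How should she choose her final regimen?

(1) These mice yield few or no labeled ganglion cells when doxycycline starts after about E5, even with abundant 4HT. She should expect mostly blank retinas.

(2) She should start doxycycline at E2–E4, counted from the plug, and keep the E11 injection. Labeling is dose-dependent, and some regimens give none. Starting by conception allows some recombination without 4HT.

(3) She should pilot E0, E2–E4 and E8 starts with fixed doses and injection day, adding doxycycline-only litters for each, and choose a regimen with usable labeling and no labeled control cells.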